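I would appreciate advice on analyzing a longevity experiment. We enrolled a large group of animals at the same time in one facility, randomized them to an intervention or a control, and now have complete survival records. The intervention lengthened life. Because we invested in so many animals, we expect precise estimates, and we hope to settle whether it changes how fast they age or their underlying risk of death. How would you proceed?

All your animals were enrolled together, which gives you one cohort, however large. Its confidence intervals leave out cohort-to-cohort variation, and that matters greatly here. Under Gompertz mortality, log HR(t) = Δlog(a) + Δb·t, so baseline and slope effects can substitute for each other. The overall benefit may reproduce while a highly significant slope effect disappears.

I suggest three stages.

1. Publish the Cox hazard ratio and survival curves now, counting from treatment onset among animals then alive. Withhold any classification.
2. Describe each arm by its fitted baseline, a, and doubling time, ln(2)/b, with uncertainty for both. Check agreement with Kaplan–Meier curves and sensitivity to delayed entry and censoring late deaths.
3. Repeat the experiment independently and analyze it separately. Assess disagreement with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and likewise for baseline effects. Assign a category only when direction and size agree, since a nonsignificant z may merely reflect imprecision.

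The evidence for this instability is limited and does not establish how common it is. A well-replicated result could still answer your question.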